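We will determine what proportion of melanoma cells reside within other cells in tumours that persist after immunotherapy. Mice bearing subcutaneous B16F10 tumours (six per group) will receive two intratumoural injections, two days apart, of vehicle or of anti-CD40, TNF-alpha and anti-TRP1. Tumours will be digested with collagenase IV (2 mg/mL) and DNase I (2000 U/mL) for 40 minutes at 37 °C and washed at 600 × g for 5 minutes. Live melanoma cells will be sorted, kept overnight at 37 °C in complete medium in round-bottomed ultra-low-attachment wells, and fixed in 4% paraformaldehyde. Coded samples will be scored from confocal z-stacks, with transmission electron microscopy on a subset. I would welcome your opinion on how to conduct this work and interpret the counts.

The overnight incubation in round-bottomed ultra-low-attachment wells is the step that matters. Cells denied a substrate settle into close contact, and these are standard conditions for inducing entosis, in which one cell enters another within hours.

Digestion and a five-minute spin give relatively little opportunity for this, but a whole night gives ample time to create structures that never existed in the tumour. Meanwhile, genuine inner cells may die or escape, and singlet gating may discard existing structures during sorting. The vehicle group does not correct for this, because treatment could alter adhesion or contractility and hence how readily cells enclose one another in culture. Coded scoring, z-stacks and electron microscopy can confirm enclosure, but cannot tell you when it occurred.

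As planned, the counts would substantially reflect cell-in-cell formation in suspension and could not be reported as the proportion in persisting tumours.

Fix part of each tumour immediately on excision and make this the primary measurement. Stain thick sections for a melanoma marker, a membrane marker, nuclei and CD45 to distinguish engulfment by leukocytes. Count completely enclosed melanoma cells as a fraction of all melanoma cells in systematically sampled z-stacks, with the mouse as the replicate. For supporting data, keep dissociated cells cold and fix them straight after sorting. If you retain the overnight culture, mix two differently labelled aliquots beforehand, since two-colour structures must have formed outside the animal.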